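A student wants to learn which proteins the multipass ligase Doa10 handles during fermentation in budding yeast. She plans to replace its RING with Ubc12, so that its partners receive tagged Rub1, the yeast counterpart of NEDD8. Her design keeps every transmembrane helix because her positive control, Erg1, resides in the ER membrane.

**Would a strong expression band justify starting the screen?**

No. A fusion that keeps its native membrane architecture can be abundant yet barely transfer the tag.

**Does a membrane-bound substrate require a membrane-bound bait?**

Not necessarily. Short cytosolic fragments can label such substrates, although they may miss those recognized within the bilayer.

**How should she choose her construct?**

She should test her design beside two RING-free cytosolic fusions, one minimal and one extended, keeping whichever both increase overall Rub1 conjugation and modify Erg1. The precedent comes from one mammalian ligase, so her own blots must decide.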